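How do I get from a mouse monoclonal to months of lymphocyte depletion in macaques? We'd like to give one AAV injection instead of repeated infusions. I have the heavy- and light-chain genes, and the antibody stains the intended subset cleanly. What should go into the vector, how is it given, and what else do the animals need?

Start with a plain chimera and no immunosuppression. People often assume mouse variable domains must be grafted to escape anti-drug antibodies (ADA), but they can be tolerated for months, and even rhesus antibodies can draw ADA. The evidence covers one antibody against a minor NK subset in SIV-infected animals, with no settled explanation, so pilot yours.

1. Join the unchanged mouse variable domains to rhesus constant regions, using IgG1 with M428L/N434S. Put a rhodopsin (C9) tag on the heavy chain's C terminus for ELISA and for spotting coated cells.
2. Drive expression with a CMV enhancer/chicken β-actin promoter. Separate the chains with a furin site and P2A, and place three tandem miR-142 target sites in the 3′ untranslated region.
3. Compare combinations of native and codon-optimized chains, and package the best expresser in AAV9.
4. Pick two or three AAV9-seronegative animals whose target allotypes all bind your antibody. Give them the same infection status as your main study, since success in infected animals might not carry over to healthy ones.
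5. Inject 3 × 10^12 genome copies/kg in PBS, divided among six 0.5 mL sites, two each in deltoid, quadriceps and biceps.
6. Measure serum antibody, ADA, target counts and tag staining through week 13. Coated cells can show up briefly in the first week, and ADA can rise over the first couple of months and then recede.

If antibody crashes while ADA rises, try a different clone, grafting or immunosuppression. If you detect neither, check the vector. If tagged cells linger, try another antibody. If antibody plateaus and the targets stay gone, run the full study.

Should a pilot be impossible, use the same chimera with its miR-142 sites, monitor every animal throughout, and save grafting or immunosuppression for a failure driven by ADA.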